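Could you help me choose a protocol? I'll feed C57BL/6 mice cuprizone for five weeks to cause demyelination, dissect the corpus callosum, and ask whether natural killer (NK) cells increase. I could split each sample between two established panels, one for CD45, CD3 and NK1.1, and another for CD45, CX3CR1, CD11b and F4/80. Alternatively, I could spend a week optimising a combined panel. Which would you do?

With separate tubes, a short rule borrowed from other tissues is your only evidence of identity. Such rules exclude the alternatives that their inventors met, while unfamiliar cells can pass and swell the total. Ecologists face this when they remove known non-photosynthetic lineages from algal sequence data: other cells without chloroplasts probably stay in, and are counted as photosynthetic.

Your tissue will be crowded with reactive microglia. Should some display NK1.1, you would report an NK influx, and the second tube couldn't tell you that you had counted the same population twice.

I can't say that cuprizone does this. However, in symptomatic SOD1-G93A spinal cord, NK1.1 can appear on microglia and CD45-high F4/80+ myeloid cells, and microglia increase transcription of its gene, Klrb1c. Although findings vary between groups, an expanded CD45+CD3−NK1.1+ gate doesn't prove a lymphocyte increase.

Take the week, and include a viability dye, NKp46 and CD49b. Identify microglia and macrophages first, and check each for NK1.1 in treated and untreated mice. Count only nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells as NK cells. Base the exclusion on CX3CR1 and F4/80, because discarding everything CD11b-positive would lose mature NK cells.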